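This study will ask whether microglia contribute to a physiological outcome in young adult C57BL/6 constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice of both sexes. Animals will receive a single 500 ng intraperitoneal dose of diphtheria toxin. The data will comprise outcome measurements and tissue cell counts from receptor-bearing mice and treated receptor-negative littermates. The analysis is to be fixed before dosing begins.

Reporting the genotype difference as a microglial effect would ignore the accompanying loss of lung interstitial macrophages and some lung monocytes. The analysis will presume that loss. Both genotypes will therefore also be studied at 50 ng, which depletes interstitial macrophages but not microglia. This comparison is exploratory, as its adequacy as a control is unconfirmed.

Dedicated cohorts will provide 24-hour counts of CD11b-positive, CD64-positive interstitial macrophages, with CD64-negative monocytes and CD11c-high alveolar macrophages reported separately. Microglia will be counted on day 3 and at the endpoint to verify low-dose preservation and high-dose reduction.

At each dose, we will estimate the receptor-bearing mean minus the littermate mean, with a confidence interval. An effect at 50 ng will be interpreted as not requiring microglial loss. It will not be assigned to the lung, because Kupffer cell numbers and serum Ccl2 also increase. For an effect restricted to 500 ng, we will report microglial loss, monocyte loss and deeper or longer lung depletion as possible causes. We will reserve microglia-specific claims for a validated, more selective method.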